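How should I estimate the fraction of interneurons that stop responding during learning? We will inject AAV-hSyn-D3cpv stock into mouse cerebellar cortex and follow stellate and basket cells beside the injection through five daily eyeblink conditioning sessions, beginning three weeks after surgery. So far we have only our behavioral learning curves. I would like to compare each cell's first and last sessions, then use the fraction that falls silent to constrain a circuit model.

Waiting three weeks for expression is customary, but here it could make dying cells look like cells silenced by learning. These interneurons are bright by days 3–4 and may remain usable only until about day 6, or day 12 with mannitol. Their axons bleb, and they die within days.

Fix the calendar before estimating anything. Give intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before the virus, call that day 0, and take day 10 as a cautious deadline. The latest start is deadline − (sessions − 1) × spacing, or 10 − 4 × 1 = day 6. Condition on days 5–9. Implant the headplate and finish lengthy habituation beforehand, allowing about three days of recovery after injection.

Evidence for these timings is thin, so pilot your batch with stacks every two to three days from day 3. Put the deadline two to three days before any beading, swelling or loss. Take stacks at each session and three days after the last, and flag cells that deteriorate before calculating your silenced fraction.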